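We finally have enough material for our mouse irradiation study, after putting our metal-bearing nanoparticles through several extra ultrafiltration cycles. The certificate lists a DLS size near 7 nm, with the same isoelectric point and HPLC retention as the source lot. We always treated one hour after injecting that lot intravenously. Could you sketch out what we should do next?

Treat the hour as undecided, since that certificate cannot guarantee the same blood clearance. Extra filtering may raise size by 1–2 nm unnoticed by DLS, just where kidney excretion slows steeply. Evidence is sparse, so test your lots directly.

First, size them together by Taylor dispersion analysis. Then, regardless of outcome, measure blood, tumor and in-field tissue metal at 1, 4, 24 and 168 hours, using the therapeutic dose and at least three mice per lot and time. Schedule radiation for when the tumor stays rich in metal after blood and surrounding levels subside.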